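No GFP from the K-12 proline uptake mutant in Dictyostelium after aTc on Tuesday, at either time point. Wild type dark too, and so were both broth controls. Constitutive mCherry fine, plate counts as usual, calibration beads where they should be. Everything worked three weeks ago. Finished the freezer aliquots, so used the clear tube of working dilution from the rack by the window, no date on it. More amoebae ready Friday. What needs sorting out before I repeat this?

Replace the aTc. It is light sensitive, and dark broth controls with normal mCherry point to that undated tube by the window.

1. Make fresh stock from powder, typically 1 mg/mL in ethanol, and store dated, foil-wrapped aliquots at -20 °C. Dilute on the day.
2. Before Friday, test both strains in broth with fresh aTc at your usual dose, the old tube and no inducer. Read GFP after two to three hours.
3. If only fresh aTc works, discard the old tube and go ahead, keeping the plates shaded.
4. If fresh aTc fails too, check the GFP settings with a known positive, then restreak from frozen stocks and verify the reporter.

Tuesday's run tells you nothing about the mutant, so repeat both time points.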